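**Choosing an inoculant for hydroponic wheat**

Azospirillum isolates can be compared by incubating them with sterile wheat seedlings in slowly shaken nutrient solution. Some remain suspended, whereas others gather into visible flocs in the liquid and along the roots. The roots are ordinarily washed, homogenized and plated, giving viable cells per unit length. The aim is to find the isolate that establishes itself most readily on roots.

Washing can strip away bulky biofilm, so these counts may undervalue flocculating isolates, especially if washing continues until the flocs disappear. Limit all roots to two gentle dips, and image spares before and afterward. In parallel, let a colonized, dipped seedling serve as the sole inoculum for a sterile neighbor in fresh solution, and count the neighbor's bacteria after 48 hours. Where rankings diverge and images reveal substantial loss, give this transfer result priority. The approach rests on limited work in Bacillus, so the imaging check is essential for Azospirillum.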